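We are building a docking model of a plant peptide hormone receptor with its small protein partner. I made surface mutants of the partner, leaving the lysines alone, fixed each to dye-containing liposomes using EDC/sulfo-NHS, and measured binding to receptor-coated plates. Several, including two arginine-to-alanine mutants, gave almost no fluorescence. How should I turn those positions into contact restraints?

Confirm those losses before making them restraints. Even with every lysine retained, a mutation can wipe out the signal while binding survives, probably through poorer coupling or a hidden binding face. You could be docking onto the wrong patch.

Give the wild type and all mutants one terminal Avi-tag away from the suspected interface, biotinylate with BirA, and remove free biotin. Retest at equal molar loading on a shared batch of streptavidin liposomes. Drop positions whose signal returns, and consider restraints only where binding stays low and the protein remains folded.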